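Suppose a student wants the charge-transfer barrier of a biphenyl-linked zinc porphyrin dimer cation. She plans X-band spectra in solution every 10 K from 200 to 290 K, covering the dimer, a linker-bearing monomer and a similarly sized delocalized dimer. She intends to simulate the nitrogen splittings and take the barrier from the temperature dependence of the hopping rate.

**1. Would a good room-temperature match with halved nitrogen couplings validate her model?**

No. That match occurs even while hopping still shapes the lines, and nitrogen-only exchange simulations can nevertheless fit poorly. Hopping averages unresolved proton couplings too, although a misfit might just reflect their missing static width.

**2. How should she obtain the rates?**

She should record frozen-solution ¹H ENDOR of the dimer and monomer. DFT exaggerates linker spin, so she keeps its pattern within each fragment and fits the porphyrin's share using distributed point-dipole tensors. She then exchanges the five largest isotropic proton couplings with four nitrogens per site. She can fix each residual width by fitting the monomer with the same model at 10⁻¹⁰ MHz, leaving only the dimer's rate free. Agreement improves, which is no proof of a truer barrier.

**3. Which temperatures belong in the barrier plot?**

The model works from about 225 K upward and fits poorly near 200 K. If the delocalized control stays narrow at a temperature in the working range, she keeps that rate. If it broadens, she drops the point.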